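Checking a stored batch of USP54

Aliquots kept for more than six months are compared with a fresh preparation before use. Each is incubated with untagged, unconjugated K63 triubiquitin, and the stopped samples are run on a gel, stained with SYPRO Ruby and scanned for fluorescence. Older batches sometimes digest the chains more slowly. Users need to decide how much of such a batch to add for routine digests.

Slow USP54 cleavage can be an artifact when the chains carry FlAsH, which impairs the enzyme. Here, the fluorescence comes from a stain applied after the reaction, so titrate normally.

1. Run both batches at 300 nM with 3 µM chains under identical conditions, so that differences reflect the preparations.
2. Fit the uncut fraction to exp(−k_obs·t), because a time course is more reliable than one endpoint.
3. Increase the older batch until its apparent rate matches the fresh one, and record that working concentration for the next user.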